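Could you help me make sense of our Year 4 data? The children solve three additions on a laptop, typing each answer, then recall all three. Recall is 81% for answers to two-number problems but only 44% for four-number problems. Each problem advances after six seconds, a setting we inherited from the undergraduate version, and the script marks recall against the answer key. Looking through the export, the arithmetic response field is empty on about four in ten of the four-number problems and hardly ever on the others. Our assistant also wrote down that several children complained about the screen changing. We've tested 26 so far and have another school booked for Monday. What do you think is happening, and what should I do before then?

The six-second limit is almost certainly cutting children off, so the script counts answers they never calculated as forgotten. With only 60% answered, 44% overall implies up to about 73% recall of those, much nearer your 81%.

Before Monday, make problems advance on Enter, with a generous backstop of about 30 seconds. Log solution times and timeouts, and score recall against what each child typed. Try it with two or three children, including a slower calculator, and check that the session still fits.

Rescore the existing 26 the same way, using lists with all three problems answered. Keep them as a separate pilot, because those lists favour faster children. Any gap remaining in the new version could be a real memory effect, since children tend to recall answers to multi-step sums less well. Estimate that cost separately from the delay added by later problems.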